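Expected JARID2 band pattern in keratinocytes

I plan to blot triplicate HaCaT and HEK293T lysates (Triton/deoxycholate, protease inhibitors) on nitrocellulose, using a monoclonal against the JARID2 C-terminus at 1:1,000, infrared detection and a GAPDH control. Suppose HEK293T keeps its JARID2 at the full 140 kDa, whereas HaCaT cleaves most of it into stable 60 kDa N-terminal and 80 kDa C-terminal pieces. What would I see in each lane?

I'll follow the protein from the nucleus. In HEK293T, each molecule carries its C-terminal epitope on a 140 kDa chain. In HaCaT, cleavage leaves most of those epitopes on the 80 kDa piece, while the 60 kDa piece has none, however stable it is.

At lysis, some chromatin-bound JARID2 could remain in the pellet. To change the pattern, one form would have to be left behind almost entirely. Triton with deoxycholate normally releases useful amounts of nuclear protein, so I would expect at most a shift in proportions. The inhibitors should limit further cutting. Heating in SDS then separates any pieces still associated, so they run at their own sizes. Both detectable forms should transfer to nitrocellulose, although the larger may do so somewhat less efficiently.

At the antibody step, I wonder whether an unrelated protein could supply an 80 kDa band. To mimic this result, it would need to bind the monoclonal strongly, match the fragment's size and be much more abundant in HaCaT. That coincidence is unlikely, and the cleavage you have supposed already supplies the band. Knockdown would confirm its identity if you were establishing the fragment from scratch, but cross-reaction gives me no reason to alter the prediction. The infrared signal then follows the bound antibody, with one epitope per molecule regardless of length.

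I would expect each HEK293T lane to show a band at about 140 kDa, with essentially nothing at 80 kDa. Each HaCaT lane should show a dominant band at about 80 kDa and a faint 140 kDa band from the uncleaved remainder, possibly below detection. Neither will show the 60 kDa fragment, which needs an N-terminal antibody. GAPDH should appear at about 36 kDa in all six lanes, at similar intensity with comparable loading.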